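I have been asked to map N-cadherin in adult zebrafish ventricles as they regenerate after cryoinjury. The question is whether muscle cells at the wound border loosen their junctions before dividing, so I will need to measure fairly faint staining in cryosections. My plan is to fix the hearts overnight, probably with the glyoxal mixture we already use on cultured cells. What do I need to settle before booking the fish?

I should read that mixture's ingredients, since cell recipes often include acetic acid. Mouse hearts left overnight in 3% glyoxal with 0.8% acid lose most of their N-cadherin signal-to-noise, with one antibody at any rate. Nobody should assume that fish behave the same way, but if they do, I could mistake barely visible junctions for disassembled ones.

So I will test on spare, uninjured ventricles first. I will halve one and put one piece in 7.5 mL of 40% glyoxal plus 92.5 mL of PBS, with no acid or ethanol. The other piece goes into our cell recipe exactly as written, including any pH adjustment. Both get my usual overnight fixation, followed by the same sectioning and staining.

At identical microscope settings, I will look at whether the junction pattern is crisp and how far it stands above nearby background. Brightness alone could fool me if the background rises too.

If the acid version is clearly better, and stays better in several more hearts, I will adopt it. If it ties or loses, the regeneration series goes into plain glyoxal.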